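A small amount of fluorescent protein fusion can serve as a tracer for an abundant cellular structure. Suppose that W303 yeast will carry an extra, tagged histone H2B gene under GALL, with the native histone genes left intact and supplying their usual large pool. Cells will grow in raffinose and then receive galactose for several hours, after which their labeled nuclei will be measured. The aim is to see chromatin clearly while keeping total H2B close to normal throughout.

Promoter choice depends on what uninduced expression would do to the experiment. In raffinose, GALL leaks more than full-length GAL1, even though it is about 50-fold weaker after induction. Where a protein must be absent until galactose is added, as with a recombinase, single-copy GAL1 is therefore the right choice.

Here the native genes already supply far more H2B than the leak contributes. Total protein is the native pool plus the tagged addition, and the uninduced addition barely changes that sum. The measurement also does not depend on when a tagged molecule was made, so faint early labeling is harmless. What matters is a modest dose after induction, which favors the weaker promoter.

Integrate one copy of the construct and maintain the strain on glucose. Grow it in raffinose, add galactose, and image once the nuclei are bright enough to outline, using untagged cells to establish background. Confirm normal growth, as for any histone fusion. GALL is suitable for this tracer, and the experiment should proceed as designed.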